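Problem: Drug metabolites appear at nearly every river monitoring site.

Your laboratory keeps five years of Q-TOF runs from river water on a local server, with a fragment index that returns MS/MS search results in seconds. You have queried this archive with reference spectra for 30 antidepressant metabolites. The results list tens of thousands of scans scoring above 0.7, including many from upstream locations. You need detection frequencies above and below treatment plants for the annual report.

Solution: Recalculate every hit's score from its original scan before reporting frequencies. Fast indexes compare simplified spectra, which probably conceals conflicting peaks. Accepting their scores can inflate counts severalfold, and occasional visual checks will not repair that.

Extract each unfiltered peak list by file and scan number, setting aside missing scans. Match its peaks one-to-one to the reference within about 0.02 Da. With intensities a and b scaled alike, use cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²). Sum matched peaks in the numerator and all peaks in the denominator. Start by requiring more than 0.7 and at least three matched ions, inspecting sparse or marginal spectra manually.

Tabulate survival for each reference, since the loss for your index is unknown and may be uneven. Check established libraries for other compounds that match your references. Then attach locations and count samples.

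If you believe the software already scores raw spectra, recompute a random subset, and skip the rest if the values agree. Confirm key detections with standards, with retention times within 0.1 minutes. Failed matches do not establish that a site is clean.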